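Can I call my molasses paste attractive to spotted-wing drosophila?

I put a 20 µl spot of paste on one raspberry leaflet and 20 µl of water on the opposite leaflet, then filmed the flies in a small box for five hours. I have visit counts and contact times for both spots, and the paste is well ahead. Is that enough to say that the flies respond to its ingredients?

Not yet. Flies can visit and linger at plain agar far more than at water, sometimes about as much as at bait, so water may set your baseline too low.

Make blanks from only agar and water, matching the paste's volume, and check that they stay raised for five hours. In separate arenas, run paste against agar and agar against water, randomising sides. Compare visits and contact time within each pairing, with arenas as replicates. If agar beats water but your paste does not beat agar, you have not shown attraction beyond that of a non-nutritive droplet.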